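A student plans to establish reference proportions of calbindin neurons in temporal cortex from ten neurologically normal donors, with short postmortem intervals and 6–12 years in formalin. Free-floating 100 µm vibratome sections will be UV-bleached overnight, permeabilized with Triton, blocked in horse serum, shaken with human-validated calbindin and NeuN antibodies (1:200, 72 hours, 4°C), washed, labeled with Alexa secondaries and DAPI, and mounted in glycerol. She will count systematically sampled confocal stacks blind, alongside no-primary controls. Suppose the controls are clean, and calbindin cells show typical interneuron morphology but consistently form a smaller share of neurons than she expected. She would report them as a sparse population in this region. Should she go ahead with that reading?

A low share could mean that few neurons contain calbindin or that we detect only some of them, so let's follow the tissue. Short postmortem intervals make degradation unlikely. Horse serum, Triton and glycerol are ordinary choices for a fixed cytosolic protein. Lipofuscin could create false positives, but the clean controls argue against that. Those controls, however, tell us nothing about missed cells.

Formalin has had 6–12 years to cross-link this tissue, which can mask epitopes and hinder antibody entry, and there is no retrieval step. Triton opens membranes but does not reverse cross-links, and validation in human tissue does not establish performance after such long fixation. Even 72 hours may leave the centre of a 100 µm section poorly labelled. There is also only one dose of primary, which may be depleted as it works inward.

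What would we see if the calbindin antibody simply fell short? Strongly expressing cells near the surfaces would have typical morphology, the controls would be clean, and deeper or weaker cells would be missed. If NeuN labelled more fully, we would get a low share in every donor, just as she supposes. So we need not assume the epitope is gone, or turn to retrieval, before trying more time with fresh antibody. Discarding the centre of each stack would be an incomplete answer, because the remaining labelling could still be faint.

I would not report a sparse population yet. She should stain adjacent sections, including a twelve-year case, for one, two and three rounds of 72 hours, replacing the primary at 1:200 each time. She should also plot both markers against depth at fixed settings, where a dip in the middle suggests poor penetration and a steady decline suggests optical loss. We cannot predict how many rounds this antibody needs, so the reference counts should come from the shortest schedule at which labelling is even and counts stop rising.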